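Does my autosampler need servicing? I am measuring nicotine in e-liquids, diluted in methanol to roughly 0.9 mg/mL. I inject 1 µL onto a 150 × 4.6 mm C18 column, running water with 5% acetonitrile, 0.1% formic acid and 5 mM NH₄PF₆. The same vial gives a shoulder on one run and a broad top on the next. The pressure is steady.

Most people would check the injector first, since 1 µL seems too small for the solvent to matter. However, when dilute hexafluorophosphate provides the retention, methanol can cause changing peak shapes even below 0.1% of the void volume. Dilute your liquids in mobile phase and raise the aqueous salt concentration to about 20 mM. If neither change is allowed, drop to 0.5 µL. These amounts rest on limited experience, so confirm the fix by overlaying about six runs at your highest concentration. Book the service only if the shapes still wander.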